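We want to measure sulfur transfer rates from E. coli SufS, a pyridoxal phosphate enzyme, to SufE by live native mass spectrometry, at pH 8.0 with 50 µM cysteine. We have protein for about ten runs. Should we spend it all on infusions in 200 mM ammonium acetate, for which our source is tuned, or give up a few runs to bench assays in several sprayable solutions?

Notice that one ingredient would exceed your substrate four-thousandfold without ever being varied. At that ratio, even a poor competitor can hold up a process. Supposedly passive additives surprise other fields too: sorbitol used to balance osmolarity slows the pumping of lymph vessels, possibly through its metabolism.

Acetate inhibits cluster assembly driven by the related desulfurase IscS, perhaps by competing for iron or the cysteine site. That makes it a suspect for SufS, though no more. Your rates could read low despite excellent spectra.

Take the second route. Include 200 mM ammonium formate, pH 8.0, the buffer to use for IscS and IscU. It still slows that pair somewhat, so you need a conventional reference as well. Assay SufS with SufE colorimetrically for sulfide production in acetate, formate and 50 mM Tris, 150 mM NaCl, all at pH 8.0. Spray from the more active volatile buffer, and report its shortfall against Tris alongside your rates.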